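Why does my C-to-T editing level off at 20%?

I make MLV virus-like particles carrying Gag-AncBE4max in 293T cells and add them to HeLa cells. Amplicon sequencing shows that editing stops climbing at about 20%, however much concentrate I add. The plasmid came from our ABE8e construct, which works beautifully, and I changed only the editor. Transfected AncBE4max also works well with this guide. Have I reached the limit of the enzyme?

A plateau cannot tell you that. Helper Gag-Pol makes particles with or without cargo, so you could be saturating uptake with underloaded particles.

Check whether your fusion inherited the native viral Gag coding sequence. Because Gag and editor form one polypeptide, that sequence can restrict production of the whole thing. Your transfection control lacks Gag, and ABE8e may be fast enough to succeed on a small supply. The most useful change is to humanize those Gag codons.

1. Have the fusion's Gag synthesized with human-optimized codons and identical amino acids.
2. Keep the export signals, protease cleavage site, localization signals, tag and editor sequence. Do not alter the separate Gag-Pol helper.
3. Make old and new particles side by side. Per 75 cm² flask, begin with 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid.
4. Quantify editor by Cas9 or tag ELISA and capsid by p30 ELISA. Particle number is approximately 0.2 × p30 molecules / 1,800, assuming that 20% of p30 is in particles, at 1,800 copies each. The editor-to-p30 ratio separates fuller particles from more particles.
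5. Run both dose curves, then compare a matched dose at several targets, pairing the results by target.

You might get about twice the cargo. Editing can improve severalfold at favorable sites, but expect less at most of them.

If both measurements rise, supply was holding you back. If cargo stays flat, check fusion expression and titrate fusion against helper. If only cargo rises, turn to guide loading, cargo release, uracil repair and deaminase activity.

Support for this comes from just one editor in a couple of cell lines, and why recoding helps is unknown, so keep the old construct as your control. Whatever percentage you reach, report it as belonging to that formulation.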